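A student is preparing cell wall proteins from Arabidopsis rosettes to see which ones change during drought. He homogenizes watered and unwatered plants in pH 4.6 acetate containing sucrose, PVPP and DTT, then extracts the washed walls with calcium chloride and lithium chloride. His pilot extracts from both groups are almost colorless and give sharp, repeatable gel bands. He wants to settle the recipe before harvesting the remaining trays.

When would this buffer need a second reductant?

It needs one for tissue such as mature Marchantia, which darkens severely in acid despite DTT. There, 10 mM TCEP joins 20 mM DTT and PVPP before homogenization, since gel filtration cannot clear the color later.

Which observation decides the present case?

Both groups already yield nearly colorless extracts with sharp bands, so troublesome phenolic oxidation is absent.

What should he do with the remaining plants?

He should process them with his existing recipe, then desalt the extracts and submit them for analysis.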